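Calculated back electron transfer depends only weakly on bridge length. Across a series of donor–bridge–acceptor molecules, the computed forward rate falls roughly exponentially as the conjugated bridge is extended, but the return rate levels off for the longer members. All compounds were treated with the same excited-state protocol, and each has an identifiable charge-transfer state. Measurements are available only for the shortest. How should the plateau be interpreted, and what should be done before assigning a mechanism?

Treat the plateau as a probable coupling artifact until it survives checks. It cannot indicate a switch to hopping if your rate model contains only single-step transfer.

First plot the logarithms of the squared coupling and the Franck–Condon factor separately against length. If the coupling flattens, suspect a numerical floor or local excitation mixing, since ground-state couplings come from a tiny transition charge or dipole multiplied by a large gap. With local excitations nearby, two-state fragment charge difference can inflate the return coupling even for a fairly pure CT state while forward couplings look sensible. This varies by system, so test your shortest and longest members. Tighten convergence and integral thresholds, include the ground, CT, local and bridge states in a multistate diabatization, and compare with fragment orbital couplings that include the bridge. A real plateau should survive these changes.

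Next, check that the electron–hole distance keeps growing. Longer conjugated bridges can take up the charge, so an identifiable CT state may actually be a bridge-to-acceptor state. Select states by fragment charges, and confirm with a tuned range-separated functional.

If the couplings and states hold up, the effect may be physical. Falling bridge energies can strengthen superexchange, while growing solvent reorganization energy can accelerate inverted-region recombination. Recalculating with fixed driving force and reorganization energy separates the two.

The shortest compound calibrates the absolute rate but cannot test the slope. Before assigning a mechanism, seek a lifetime for one long member, ideally against temperature and magnetic field to probe hopping and triplet recombination. Otherwise, report the plateau as a prediction.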